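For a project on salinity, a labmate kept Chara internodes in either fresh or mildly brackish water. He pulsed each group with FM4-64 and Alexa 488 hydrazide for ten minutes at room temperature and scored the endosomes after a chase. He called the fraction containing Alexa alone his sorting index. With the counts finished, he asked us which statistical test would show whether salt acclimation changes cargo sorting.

No test on these counts can establish that, because the index may largely reflect dye passage through the wall. Vesicles that bud before both tracers are abundant at the membrane look sorted from the start. After a brief warm pulse, approaching half of the Alexa-positive endosomes can lack membrane dye. Salt might also alter wall retention, producing a group difference with no change in trafficking.

He should repeat both groups with endocytosis paused during staining. That means ten minutes of chilling, followed by 45 minutes on ice with 2 mM Alexa and 10 µM FM4-64 present throughout. He should then wash cold, verify that nothing has been internalised, and chase for about 40 minutes at room temperature, alongside warm-pulsed cells given the same chase.

If the index collapses, its original value probably reflected staining or detection. Wall retention has not been proved and some sorting may be real, so any remainder deserves longer cold loading and a sensitivity check. Once the values plateau, he can compare treatments using cells as replicates.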